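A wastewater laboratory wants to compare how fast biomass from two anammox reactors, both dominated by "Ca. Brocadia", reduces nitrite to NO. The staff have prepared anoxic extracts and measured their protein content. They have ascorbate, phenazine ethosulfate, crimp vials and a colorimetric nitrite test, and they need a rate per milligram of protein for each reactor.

Begin with what makes nitrite disappear. Ascorbate reduces the phenazine, which supplies electrons to the enzyme, which releases NO. Accumulating NO probably inhibits the reaction, so give it a large gas space: 0.3 mL of liquid in a 20 mL vial.

Must we also shake it out? Diffusion across a depth L takes roughly L²/D. With L near 1 mm and D near 0.002 mm²/s, that is about eight minutes. Dilute extract turns over only around 1 µM per minute, so diffusion should keep pace over a run lasting hours.

Shaking therefore offers little, and with anammox extract it can lower activity. The evidence for that loss is narrow, comes from "Ca. Kuenenia" and identifies no cause. For Brocadia, compare standing and shaken replicates, each with enzyme-free blanks, and keep the vials standing unless shaking proves better.

The procedure follows from this reasoning.

1. Observed loss is enzymatic plus chemical loss. Minimize the latter with anoxic 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate.
2. Keep turnover slow by using 20–40 µg protein per mL. Add 0.5 mM nitrite, seal, and leave the vials motionless in darkness at 30 °C.
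3. Slow turnover needs time, so measure nitrite repeatedly over two to four hours.
4. In the linear range, C(t) = C₀ − (v + b)t, where v is the enzymatic rate and b is the blank rate. Fit the decline and subtract b.
5. Since 1 µM equals 1 nmol/mL, dividing v in µM/s by protein in mg/mL gives nkat/mg.

Finally, test the assumptions. Activity should require extract, ascorbate and mediator. With ¹⁵N-nitrite under helium, GC-MS should show that moles consumed equal NO + 2 × N₂O + 2 × N₂, counting dissolved gas through Henry's law. A separate ammonium measurement should show negligible production.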